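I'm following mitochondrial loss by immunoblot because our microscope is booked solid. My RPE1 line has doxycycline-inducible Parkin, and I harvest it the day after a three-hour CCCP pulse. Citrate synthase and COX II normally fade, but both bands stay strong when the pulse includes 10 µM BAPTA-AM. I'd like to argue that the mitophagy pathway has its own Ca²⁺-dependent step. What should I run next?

Your bands could persist because all autophagy has slowed, which 10 µM BAPTA-AM can cause. Adding more mitochondrial markers would not resolve this, so find a dose that spares the shared pathway.

1. Induce Parkin as usual. Apply vehicle or 2.5, 5 or 10 µM chelator, with and without CCCP, using your existing loading conditions.
2. Give one well of each pair 200 nM bafilomycin A1 for the last 2 h of the pulse, then harvest both.
3. Blot LC3 and normalize for loading. Calculate flux as LC3-II with bafilomycin minus LC3-II without it.
4. Drop every dose that suppresses flux relative to vehicle, even if it gives your best blot.
5. Repeat the next-day mitochondrial blots at a remaining dose.

Expect weaker protection at 5 µM, the likeliest candidate. That window rests on limited evidence, so check that replicate flux values really lie near vehicle. If protection remains, seek support by silencing the mitochondrial Ca²⁺ uniporter. If it appears only when flux falls, chelation cannot establish your claim.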